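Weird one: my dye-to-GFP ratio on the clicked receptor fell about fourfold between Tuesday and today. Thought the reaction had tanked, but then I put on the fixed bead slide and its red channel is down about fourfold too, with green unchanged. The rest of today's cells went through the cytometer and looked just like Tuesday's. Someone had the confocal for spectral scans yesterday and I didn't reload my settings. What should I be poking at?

Poke at the confocal's red detection settings, most likely an emission window left narrowed or shifted after the spectral scans. The beads dropped by the same factor and the cytometer looks normal, so your labeling is fine.

Open one of Tuesday's raw files, apply its settings with the reuse function, and image the beads again. If red recovers, you're done. Otherwise, compare the metadata in this order, as not everything reloads:

1. Check the red emission window and detector assignment, since spectral scans often use bands only 5 to 10 nm wide.
2. Look at the dichroic or beam splitter, which may have been swapped for a partial mirror.
3. Confirm the red channel's excitation wavelength and laser power, including any master power setting.
4. Match the detector gain and mode, plus the pinhole if it is set per track.

If everything matches and the beads are still dim, restart the system and ask the facility to measure that laser line at the objective. Low power points to the laser or its coupling, while normal power points to the detection path.

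Reimage today's samples if you can. A bead-based correction is reasonable for a simple power or gain change with signal well above background, but unreliable for a shifted window, because the beads and dye have different spectra. A quick bead image at the start of each session will catch this next time.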